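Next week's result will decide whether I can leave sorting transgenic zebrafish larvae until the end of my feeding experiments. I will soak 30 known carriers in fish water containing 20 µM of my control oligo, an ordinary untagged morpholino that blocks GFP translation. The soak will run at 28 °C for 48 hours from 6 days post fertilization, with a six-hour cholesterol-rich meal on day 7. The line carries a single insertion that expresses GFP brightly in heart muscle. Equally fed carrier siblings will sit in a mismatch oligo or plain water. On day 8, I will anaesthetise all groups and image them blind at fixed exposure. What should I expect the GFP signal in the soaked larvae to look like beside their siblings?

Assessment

For the heart to dim, the morpholino has to travel from the water into the cytoplasm of heart muscle cells. An untagged morpholino is a large, polar molecule of roughly eight kilodaltons that crosses membranes very poorly, which is why it is normally injected into early embryos. By six days the skin is an effective barrier, and 20 µM outside will put very little inside.

The larvae are swallowing by then, however, so we should consider the gut. Some oligo will enter with the meal, and intestinal cells can take up large molecules by endocytosis. Most of that cargo ends up in lysosomes. To matter here, it would have to cross the gut wall, survive dilution and kidney clearance, enter heart cells and escape their endosomes. Cholesterol could help if it were chemically attached, but an untagged oligo has no lipid anchor to carry it into lipoproteins. Any local effect in the intestine would not change a cardiac reporter.

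We also have to allow for the GFP already present. Blocking translation does not remove it, and its half-life is commonly a day or longer. Even an immediate, complete block would leave around a quarter or more after 48 hours, probably still visible in a bright line. The slight block we could plausibly achieve would leave nearly all of it.

Finally, the heart keeps growing and beating, and feeding or anaesthesia could alter its size and appearance in an image. Those influences are shared by equally fed siblings imaged blind at fixed exposure, so they should add scatter without separating the groups. A single insertion also limits variation in brightness.

We should expect the soaked larvae to have bright green hearts, indistinguishable from those in mismatch oligo or plain water apart from ordinary variation between fish. We can be very confident of that, so the test can go ahead as planned, and sorting should be able to wait until the feeding experiments end.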